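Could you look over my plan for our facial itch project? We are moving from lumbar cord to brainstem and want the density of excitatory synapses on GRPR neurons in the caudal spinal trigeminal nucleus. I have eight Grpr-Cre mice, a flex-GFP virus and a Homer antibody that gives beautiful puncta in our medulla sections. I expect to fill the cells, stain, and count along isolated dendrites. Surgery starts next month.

Counting Homer alone risks a substantial undercount, because many synapses on spinal GRPR neurons barely stain even when their neighbours look beautiful. That evidence comes from spinal cord, so test your cells directly.

Add Cre-dependent PSD95-tagRFP virus to the GFP injection, piloting the dose and coordinates. After about 18 days, stain for Homer and score how many tagged puncta lack it in dendrites expressing both constructs. Unless spines consistently show clear Homer, calculate density from tagRFP. Since overexpression can alter synapses, verify glutamatergic appositions and keep GFP-only controls for spine density.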